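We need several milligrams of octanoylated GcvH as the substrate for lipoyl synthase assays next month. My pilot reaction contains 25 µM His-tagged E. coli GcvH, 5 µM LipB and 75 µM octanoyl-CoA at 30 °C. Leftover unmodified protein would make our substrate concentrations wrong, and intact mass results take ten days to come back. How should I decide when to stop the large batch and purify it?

You can choose the stopping time in a day with 12% SDS-PAGE, because octanoyl-GcvH forms its own band beneath the starting protein. Arithmetic says that an extra 126 Da on 16 kDa should be invisible, but small acidic proteins bind SDS poorly and do not migrate as their masses suggest. A native gel of the same percentage is likely to be less clear.

Repeat the pilot, withdrawing aliquots at 0, 10, 20, 30, 60 and 120 minutes. Stop them immediately with SDS loading buffer at 1× final and keep them at −20 °C. Run them beside apo protein, a reaction lacking LipB, and a blend of the first and last samples. That blend must give two clean bands before you trust a single band elsewhere, so reduce the load or run longer if necessary.

Pick a time when the upper GcvH band has disappeared, and check the large batch the same way before purifying it. Spike a little apo protein into the product to learn how much you could overlook. Since the gel is qualitative until calibrated, verify the final stock by C18 HPLC and intact mass.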